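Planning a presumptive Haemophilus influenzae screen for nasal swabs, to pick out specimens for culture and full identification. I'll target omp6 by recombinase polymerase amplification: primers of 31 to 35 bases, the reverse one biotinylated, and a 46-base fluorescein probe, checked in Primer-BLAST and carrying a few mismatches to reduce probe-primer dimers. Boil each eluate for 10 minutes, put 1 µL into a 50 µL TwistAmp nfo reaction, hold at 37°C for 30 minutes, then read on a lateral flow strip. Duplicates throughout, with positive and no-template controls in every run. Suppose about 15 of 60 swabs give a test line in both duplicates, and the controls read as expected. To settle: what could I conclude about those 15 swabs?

Those 15 swabs, a quarter of the set, would be presumptively positive for H. influenzae DNA and should go forward to culture and full identification.

Agreement between duplicates, with clean no-template controls, makes sporadic contamination or a general primer-probe artefact unlikely. Could this mismatch-tolerant reaction be picking up other genera in the nose? A line requires one product carrying both biotin and fluorescein, so an unrelated template would need suitably placed primer sites with a sequence between them that binds the 46-base probe well enough for Nfo to cleave it. A few mismatches are tolerated, but staphylococci and corynebacteria lack this outer membrane gene, and the Moraxella and Neisseria sequences are far more divergent than that. With the Primer-BLAST check as well, other genera are an unlikely explanation.

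The very close relative H. haemolyticus also carries omp6, and separating the two is part of the identification already planned. About 25% is plausible for nasal carriage, particularly in children. Culture these 15 from unboiled material on chocolate agar at 35 to 37°C in 5% CO2.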